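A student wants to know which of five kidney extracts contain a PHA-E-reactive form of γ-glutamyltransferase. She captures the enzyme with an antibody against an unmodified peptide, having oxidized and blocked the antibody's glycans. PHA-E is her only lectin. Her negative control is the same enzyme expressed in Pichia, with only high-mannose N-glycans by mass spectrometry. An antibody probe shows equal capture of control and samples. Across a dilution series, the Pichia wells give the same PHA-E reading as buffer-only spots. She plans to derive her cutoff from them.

The Pichia protein is captured properly and yet reads at buffer level with PHA-E, the only lectin in use. That detail decides all three answers.

**Question 1. When is a yeast glycoform a poor negative control, and is it one here?**

It is a poor control when the lectin binds it despite the absence of the textbook ligand. ECL, GSL-1 and EEL can bind yeast protein showing only high-mannose glycans, and the first two can give more signal than they do with a galactosylated form. A cutoff built on that signal hides real positives. The student uses none of those lectins, and her control has been measured as negative with PHA-E. She can keep it.

**Question 2. How should she score the extracts?**

She should follow her plan. First, she prepares the control and extracts identically. If the epitope tolerates it, she boils them in 0.5% SDS for ten minutes and dilutes into nonionic detergent, so that associated glycoproteins do not contribute. Second, she confirms equal capture on the scoring slide with the antibody probe. Third, she picks inputs at which the extracts' signals still rise with concentration, because saturation can distort comparisons. Fourth, she calculates the mean and standard deviation of replicate Pichia wells and sets the cutoff at the mean plus three standard deviations. Finally, she reports extracts above that value as PHA-E-reactive. Nothing here calls for a replacement control.

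**Question 3. Does this approval extend to other lectins or yeast batches?**

No, it covers this preparation with this lectin. Evidence for unexpected binding by the galactose lectins is limited, findings are mixed across laboratories, and high-mannose cross-reactivity remains an unproven cause. Anyone changing the lectin or the batch should repeat her simple check by confirming capture and comparing the control with buffer-only spots. For the present experiment, that check is already complete.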